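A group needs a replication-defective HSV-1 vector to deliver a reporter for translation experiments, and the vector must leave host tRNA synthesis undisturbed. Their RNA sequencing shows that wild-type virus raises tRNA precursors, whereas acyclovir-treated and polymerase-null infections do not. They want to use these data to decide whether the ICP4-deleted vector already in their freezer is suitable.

Approximate total viral RNA as R = G × q, where G is the number of templates and q is the RNA accumulated per template. Both polymerase blocks hold G at input, which also lowers R. The hypotheses "induction needs copying" and "induction needs high R" therefore predict the same data.

Separating them requires keeping G at input while raising q. ICP4 deletion can do this, because immediate-early transcripts are overproduced. It follows that the freezer vector could induce tRNA without replicating, and must be tested directly.

Run it with mock, wild type, both blocks, and a vector lacking all immediate-early expression. Measure G by qPCR and score precursors by two assays.

Estimating R requires a fixed reference, which library size cannot supply when host shutoff varies. Add identical spike-ins to equal total RNA before ribosomal depletion and confirm constant rRNA. Then R is proportional to 1,000,000 × viral reads / spike-in reads.

Induction without amplification disproves a strict replication requirement and disqualifies that vector. Any link to R remains correlational and supplies no safe cutoff, so choose by measured precursor response.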